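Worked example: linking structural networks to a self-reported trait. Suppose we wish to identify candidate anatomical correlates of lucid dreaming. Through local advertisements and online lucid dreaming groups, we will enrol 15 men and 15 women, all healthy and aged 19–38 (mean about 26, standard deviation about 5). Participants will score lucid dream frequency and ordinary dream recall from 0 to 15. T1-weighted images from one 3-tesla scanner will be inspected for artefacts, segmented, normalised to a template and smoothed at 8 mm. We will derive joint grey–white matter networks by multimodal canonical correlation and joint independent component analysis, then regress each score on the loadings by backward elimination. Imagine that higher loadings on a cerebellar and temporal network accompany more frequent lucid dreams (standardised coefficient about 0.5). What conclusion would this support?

I start with what reaches the final number. Tissue becomes image intensity, then smoothed grey and white matter maps, then one loading per person per network. Age can travel along that whole route, because grey matter declines modestly even in young adults, and dream reports may change too. Could it manufacture a coefficient of 0.5? It would need correlations of roughly 0.7 with both the loading and lucid dream frequency. With most participants in their twenties or early thirties, that seems implausible, especially for dreaming. Rough correlations of 0.4 and 0.2 would contribute only 0.08, so I expect age adjustment to change little.

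On the other side, a lucid dream must be remembered before it can be scored, and forgotten ones are left behind. The network might therefore track recall. For that to explain the result, it should relate at least about as strongly to ordinary recall as to lucidity. Recall is measured here, so I can check directly by including it as a covariate, and nothing given suggests that it dominates.

Finally, backward elimination keeps the loadings that happen to fit best. With 30 people, a correlation of 0.5 has a rough 95% interval of 0.2 to 0.7 before allowing for selection, and choosing among several networks will tend to inflate it. That matters for the effect size, but is tolerable when the aim is to nominate candidates.

I would conclude that this cerebellar and temporal pattern of grey and white matter covariation is a candidate correlate of self-reported lucid dream frequency in these healthy young adults, some recruited as enthusiasts. Age is unlikely to explain it, and the true association is probably smaller than 0.5. The result would not show that the anatomy causes lucid dreaming, that practice reshapes it, or that the regions are physically connected.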